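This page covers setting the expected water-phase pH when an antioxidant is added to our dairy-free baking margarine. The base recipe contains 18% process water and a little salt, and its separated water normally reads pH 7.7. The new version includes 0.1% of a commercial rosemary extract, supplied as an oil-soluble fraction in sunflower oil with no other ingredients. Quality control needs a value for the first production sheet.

The pH of a weakly buffered water phase depends on everything that dissolves in it, including the unnamed bulk of an additive. This matters with water-soluble blends such as some green tea powders, which may carry stabilising acid and can bring the pH down to around 4. This rosemary extract is oil-soluble and its only carrier is oil, so the usual prediction applies.

1. Enter pH 7.7 as the expected value. The extract stays almost entirely in the fat and supplies practically no acid to the water.
2. Keep the base recipe's acceptance limits, because the water and salt are unchanged. There is no need to titrate the extract or adjust the pH.
3. Blend the extract into the fat before emulsifying, so that it is evenly distributed.
4. Run the routine finished-product check. Melt a sample at 80 °C until it separates, draw off the water and read it at room temperature. Cooling makes the reading comparable with those for the base recipe.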